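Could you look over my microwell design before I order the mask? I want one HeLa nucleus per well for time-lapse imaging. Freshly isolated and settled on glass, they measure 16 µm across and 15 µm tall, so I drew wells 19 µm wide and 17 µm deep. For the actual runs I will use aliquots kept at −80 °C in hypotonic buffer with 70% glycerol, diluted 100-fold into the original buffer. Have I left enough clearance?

Ordering that mask would probably give you oversized wells, because it fits fresh nuclei and you will load thawed ones. After this storage, nuclei can stay about a quarter narrower and a third shorter, even with the glycerol diluted away.

For a draft, multiply width by 0.74 and height by 0.67, giving about 12 by 10 µm. Only then add your clearance, which makes the wells roughly 15 µm wide and 12 µm deep.

Those factors rest on little evidence, so get your own before ordering. Split one isolation, freeze half, and measure at least 20 fresh and 20 thawed nuclei in your imaging buffer on the material of the well floor. Average the long and short axes for width. Take height separately from a calibrated image stack, since adhesion flattens nuclei. Measure again after the length of a time-lapse run, because slow recovery has not been ruled out.

Draw the final mask around the thawed distribution. Widths can vary by several micrometres, so you may need more than one well size.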